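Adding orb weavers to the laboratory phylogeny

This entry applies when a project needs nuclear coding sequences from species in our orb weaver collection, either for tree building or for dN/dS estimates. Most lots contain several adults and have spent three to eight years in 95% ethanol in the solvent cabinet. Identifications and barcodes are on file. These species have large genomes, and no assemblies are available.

1. Try RNA first, because these specimens can still yield thousands of shared genes, whereas genomic reads are mostly noncoding.
2. Pilot a few lots, including the oldest, since failure rates are unknown.
3. Keep a voucher, because you will blot and grind a whole spider over liquid nitrogen.
4. Extract with 900 µl of TRIzol, adding 8 µl of glycogen to aid precipitation.
5. Amplify cDNA from the best extracts, since input is low, then sequence and assemble. Aim for roughly 90% BUSCO recovery.
6. Recollect only after repeated failures, because fieldwork costs seasons.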